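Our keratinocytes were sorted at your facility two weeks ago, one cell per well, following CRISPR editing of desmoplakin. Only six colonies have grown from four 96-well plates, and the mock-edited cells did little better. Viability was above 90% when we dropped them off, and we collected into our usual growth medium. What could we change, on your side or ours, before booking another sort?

The likeliest problem is that keratinocytes grow poorly alone in ordinary medium, with sorting stress second. The poor mock result argues against desmoplakin loss as the main cause. I would change these, in order:

1. Collect onto mitotically inactivated 3T3-J2 feeders plated the day before. For serum-free cultures, use collagen-coated wells with 50% filtered conditioned medium.
2. Add 10 µM Y-27632 from the day before sorting until colonies establish, as it limits differentiation. Withdraw it before junction assays.
3. Harvest below 70% confluence, several days after editing, and bring the cells just before your slot.
4. On our side, we should use a 100 or 130 µm nozzle at 20 psi or less, gate with a viability dye and verify plate alignment.
5. Sort into 150 µl per well, incubate promptly and change half the medium every three to four days.

Before rebooking, hand-plate mock cells at one per well in both old and improved conditions, remembering that about a third of wells will be empty. Good growth in your usual medium would implicate the sort, while growth only with support points to culture conditions.

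If recovery stays low, seed a few hundred cells per 10 cm dish and pick colonies with cloning rings. Meanwhile, genotype and freeze your six, and keep the plates another week for slow starters.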